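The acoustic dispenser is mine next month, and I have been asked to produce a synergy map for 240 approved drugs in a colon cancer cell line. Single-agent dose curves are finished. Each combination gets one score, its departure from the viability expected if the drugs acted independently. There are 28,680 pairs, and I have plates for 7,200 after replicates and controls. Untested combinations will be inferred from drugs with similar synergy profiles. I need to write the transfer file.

First I'll draw a random panel of drugs and combine each with the whole library, other panel members included. A panel of m costs m(240 − m) + m(m − 1)/2 pairs, so 30 drugs take 6,735. The remaining 465 will be random combinations of nonpanel drugs.

My instinct was to sprinkle wells across the matrix, but this is the same arithmetic as a sparse genetic interaction map. I can only tell that two drugs behave alike from partners tested with both. Sprinkling at quarter coverage gives 240 × 0.25², or 15, and some apparent neighbors would probably be accidents. The panel doubles that overlap. If I could afford 60% of the pairs, I would scatter.

I'll keep the 465 extra scores out of every similarity and feature calculation, then see how well predictions correlate with them. Drugs whose behavior resembles nothing in the panel may be predicted poorly.

The evidence is mixed even for genes, so before dispensing I'll look for a dense drug combination dataset and repeatedly hide three quarters of it each way.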